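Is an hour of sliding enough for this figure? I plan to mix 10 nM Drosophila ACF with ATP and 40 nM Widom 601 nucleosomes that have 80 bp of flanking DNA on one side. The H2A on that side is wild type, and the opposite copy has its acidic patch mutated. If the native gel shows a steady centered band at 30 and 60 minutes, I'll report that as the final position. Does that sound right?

Not yet. On this substrate, centering is an intermediate, and with limiting ACF the onward movement toward an end can take overnight to days to show. Two matching early lanes don't prove an endpoint.

Run an ordinary time course with 100 nM ACF, 40 nM nucleosomes and 2 mM ATP, and also sample your 10 nM reaction overnight. Keep no-ATP and wild-type controls throughout. Extend to days if the two tests disagree, bands keep changing or you can't spare the enzyme. If only the asymmetric nucleosomes move on, and only with ATP, report centering as an intermediate.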